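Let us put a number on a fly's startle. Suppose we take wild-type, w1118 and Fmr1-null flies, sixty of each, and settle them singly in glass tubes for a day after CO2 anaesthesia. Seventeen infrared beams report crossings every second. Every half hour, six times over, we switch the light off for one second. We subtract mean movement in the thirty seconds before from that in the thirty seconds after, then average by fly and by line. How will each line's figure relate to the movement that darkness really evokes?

Suppose we got a tidy but wrong number, and work backwards. Could switching the light itself trip the detectors? Subtracting the baseline would not remove that, since it would happen only at the stimulus. But these monitors use their own infrared beams and are built to work through light-dark transitions, so a sizeable artefact is unlikely. A few empty tubes would settle it.

Could the beams miss the response? Seventeen beams along a tube are a few millimetres apart, roughly a fly's length, so we catch walking well, although we miss twitches and jumps on the spot. A brief burst is also diluted over thirty seconds, but the window is the same for every line.

Could the baseline be disturbed? A day is generally enough to recover from brief CO2, and half an hour should let a startle subside. Since the clock triggers each trial, spontaneous activity should average out between the two windows.

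So we expect each line's figure to be a fair estimate of the net locomotion evoked over thirty seconds, averaged across six trials, with no major systematic bias. It will not measure peak startle, and any weaker response in w1118 from its altered vision would be a real difference.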